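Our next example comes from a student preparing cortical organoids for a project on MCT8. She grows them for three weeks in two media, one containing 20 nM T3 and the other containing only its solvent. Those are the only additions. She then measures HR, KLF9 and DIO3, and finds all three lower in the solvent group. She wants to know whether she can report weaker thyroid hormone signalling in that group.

Recall when these genes mislead us. If organoids spend weeks in T3 together with silychristin or a deiodinase inhibitor, expression can rise, so its direction cannot establish blockade. But look at her media. Neither contains an inhibitor, and she is asking only about the response to hormone.

She should go ahead with ordinary qPCR analysis, normalising to stable reference genes, calculating fold changes, and comparing across independent batches. If the difference holds, lower expression without added T3 means weaker signalling, just as you would expect.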